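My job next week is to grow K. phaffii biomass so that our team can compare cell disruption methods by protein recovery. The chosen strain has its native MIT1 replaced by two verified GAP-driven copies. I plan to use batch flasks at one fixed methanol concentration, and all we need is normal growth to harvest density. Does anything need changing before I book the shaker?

I pause at GAP because, as the only source of Mit1, one copy makes too little activator and leaves the cells slow on methanol. But this strain has two verified copies, which is enough for normal batch growth in K. phaffii. I would want the native promoter if we were studying how expression responds to methanol concentration, but we only need cells to break open. Rebuilding would gain us nothing. I will keep the strain, follow optical density to harvest as usual, and book the shaker.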